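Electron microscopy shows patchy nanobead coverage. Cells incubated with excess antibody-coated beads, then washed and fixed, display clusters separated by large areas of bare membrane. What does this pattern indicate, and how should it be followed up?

Since the cells were labelled before fixation, the likeliest explanation is that the beads gathered the antigen into patches. Each bead carries many antibodies and can crosslink mobile membrane proteins, especially above 4°C. The pattern therefore does not establish that the antigen is naturally clustered, or that the bare membrane lacks it.

The next possibility is that the beads arrived as aggregates, which tend to form heaps with some beads not touching the membrane. Third, the antigen may really be concentrated on microvilli or in other domains, suggested by clusters that consistently follow those structures. Finally, labelling may simply be inefficient, because few beads are active, the glycocalyx obstructs them, or processing strips them off. Excess beads do not guarantee saturation, since those that bind well may run out while most remain free.

The most informative follow-up is to compare your current procedure with cells labelled on ice and cells fixed first. Use 4% formaldehyde with 0.1 to 0.2% glutaraldehyde for 15 to 30 minutes, since formaldehyde alone can leave membrane proteins mobile, then quench with glycine and block with BSA. Include isotype beads and, if available, antigen-negative cells. Stain parallel fixed cells with fluorescent antibody or Fab to confirm that the epitope survives, and examine the beads alone in labelling buffer by DLS or on a grid.

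If prefixing evens out the coverage, the beads caused the patches, and you should fix first or keep everything cold. If the beads alone are clumped, bath sonicate briefly and remove aggregates with a gentle spin. Uniform antibody staining with persistently sparse beads suggests poor activity or access. See whether about three cold rounds with fresh beads fill the gaps, treating the controls alike, or try a new conjugate or primary antibody followed by 5 to 10 nm immunogold. Clusters that persist with prefixation and a small probe are probably real.

Bear in mind that a 70 nm section samples very little surface and can make sparse, random labelling look patchy. SEM gives a better overview. Score 10 to 20 cells per condition and compare bead spacing with a random distribution before claiming clustering.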